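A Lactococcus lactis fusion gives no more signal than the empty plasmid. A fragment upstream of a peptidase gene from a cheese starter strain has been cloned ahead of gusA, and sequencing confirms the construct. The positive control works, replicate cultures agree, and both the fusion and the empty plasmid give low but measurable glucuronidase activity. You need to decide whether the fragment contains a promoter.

Scoring it negative could discard a working promoter. An insert can lower the plasmid's background, for example by reducing read-through, while its promoter makes up the difference. Replication cannot reveal this.

Rebuild the identical fragment with an inactivating point substitution in every candidate −10 element (−11 A to T for housekeeping promoters). Assay both versions together and subtract the mutant's mean from the intact mean. A reproducibly positive difference indicates activity, whatever the empty plasmid reads. Without that control or transcript evidence, record weak activity as unresolved.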